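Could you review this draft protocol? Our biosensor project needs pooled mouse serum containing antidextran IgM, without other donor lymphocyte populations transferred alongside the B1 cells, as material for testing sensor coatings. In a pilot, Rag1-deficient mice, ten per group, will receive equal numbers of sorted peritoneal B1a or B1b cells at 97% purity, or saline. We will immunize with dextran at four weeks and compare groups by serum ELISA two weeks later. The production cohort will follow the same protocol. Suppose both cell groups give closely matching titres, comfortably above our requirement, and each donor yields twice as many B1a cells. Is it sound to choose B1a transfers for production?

Your product is serum, so the question is whether B1a transfers will reproducibly supply suitable antibody. With equal cell doses and matching titres, twice the cell yield means roughly half as many donors for the same output.

The obvious worry is that antidextran responses are usually associated with B1b cells. A few B1b cells in a 97% pure B1a preparation could expand in a Rag1-deficient host and make a disproportionate share of the antibody. That would undermine a claim that B1a cells produce it, but you are making no such claim. Production uses the same sort, dose and schedule, so any contribution from those cells should recur, and ten recipients per group give you a reasonable view of its consistency.

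The remaining 3% also bears on your wish to exclude other donor lymphocytes. I read that as requiring sorted B1 cells, with 97% as your accepted purity. If you meant literally none, neither preparation would qualify, so switching to B1b would not help. Host antibody is no concern, because Rag1-deficient mice lack mature B and T cells, and the saline group checks that background.

B1a cells also secrete polyreactive natural IgM, so matching titres need not mean matching affinity or specificity. That would matter if you needed a defined reference antibody or wanted to measure the effect of immunization. Your stated need, however, is pooled serum with enough dextran-binding IgM, and both groups comfortably meet it by your chosen assay. Differences in long-term persistence are similarly unimportant when you harvest at the six-week point already tested, and pooling will smooth variation among recipients.

On those results, choosing B1a is sound, and I would proceed with the protocol unchanged. There is little risk of missing your titre requirement, and you will use fewer donors.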